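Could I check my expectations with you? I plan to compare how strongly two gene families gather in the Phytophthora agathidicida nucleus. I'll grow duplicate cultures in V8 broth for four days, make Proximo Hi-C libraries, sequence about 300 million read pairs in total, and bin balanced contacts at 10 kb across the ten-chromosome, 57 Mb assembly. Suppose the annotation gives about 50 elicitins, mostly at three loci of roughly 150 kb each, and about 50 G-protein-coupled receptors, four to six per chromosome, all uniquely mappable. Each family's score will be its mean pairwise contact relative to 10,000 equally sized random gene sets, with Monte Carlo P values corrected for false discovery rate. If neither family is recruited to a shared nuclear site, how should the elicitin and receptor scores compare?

The strongest influence on Hi-C contact is distance along the chromosome. Loci tens of kilobases apart touch far more often than loci megabases apart or on different chromosomes, and balancing corrects bin visibility while leaving that decay intact. So I'd first ask how your gene pairs are spaced.

Fifty genes give 1,225 pairs. With roughly 15 elicitins at each of three loci, about 300 pairs, or a quarter, lie within 150 kb of each other. In a random set from 57 Mb, only about half a percent would be that close. That is a roughly fiftyfold excess of the pairs that contribute most to the mean. The receptors, at about five per chromosome, have around 100 pairs sharing a chromosome, mostly far apart, which is much like a random draw.

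Your random sets match gene number but not spacing, so the test will reward tandem arrangement. Deeper sequencing and false discovery correction won't remove that. To test gathering, I'd use contacts between separate loci, normalised for distance where they share a chromosome, and compare them with randomly placed blocks of the same size and gene spacing.

As planned, even with no recruitment at all, the elicitins should score far higher, probably severalfold or more above random and with a P value at or near your floor of 0.0001. The receptors should score close to 1 and will probably be non-significant.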